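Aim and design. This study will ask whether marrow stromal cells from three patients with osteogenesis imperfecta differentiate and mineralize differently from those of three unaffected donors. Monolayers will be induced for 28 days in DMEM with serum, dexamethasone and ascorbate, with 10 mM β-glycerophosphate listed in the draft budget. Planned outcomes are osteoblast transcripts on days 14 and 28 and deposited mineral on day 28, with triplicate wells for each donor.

The main analysis will use cultures given 3 mM sodium phosphate in place of the budgeted supplement. Phosphate from β-glycerophosphate returns to a low level at each feed and accumulates at rates that depend on donor and differentiation stage. Marker expression changes with dose, likely in part through a direct response to the dissolved ion, so unequal exposure could be mistaken for a disease effect.

Dibasic and monobasic sodium phosphate solutions will be mixed to pH 7.4 and added to low-glucose DMEM, raising phosphate from 1 to 4 mM. The medium will contain 10% fetal bovine serum, 20 mM HEPES, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate, and will be replaced twice weekly. Transcript analyses will include induced cultures without added phosphate.

Because laboratories differ in their results, the first run will verify this choice. One patient line, one control line and cell-free wells will each receive no supplement, 3 mM sodium phosphate, or 3 or 10 mM β-glycerophosphate. Medium phosphate will be assayed on either side of feeds, and monitored again after any change of serum batch.

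Staining cannot distinguish bone-like mineral from deposits with a low calcium-to-phosphate ratio. Day-28 layers will therefore be fixed for 30 minutes in 4% paraformaldehyde in Tris-buffered saline, washed twice in that saline, and extracted for 48 hours at 37 °C in 1 M hydrochloric acid. Both ions will be quantified colorimetrically. Molar ratios well below 1.63 will be flagged as likely precipitation, with X-ray diffraction used to identify the phase, since extracts also contain non-mineral ions.

Triplicates will be averaged, making the donor the unit of analysis. We will revise the dose if control cells give no mineral or a low ratio, or if cell-free wells form deposits. Otherwise, patients and controls will be compared at 3 mM sodium phosphate.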